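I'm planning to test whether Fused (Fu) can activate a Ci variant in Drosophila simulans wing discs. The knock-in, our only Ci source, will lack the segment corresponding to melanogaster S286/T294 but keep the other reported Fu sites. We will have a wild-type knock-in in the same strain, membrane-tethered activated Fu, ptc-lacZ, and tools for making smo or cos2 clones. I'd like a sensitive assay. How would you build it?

Strain differences might be the first worry, but your two knock-ins share a background.

I'd think harder about how you gain sensitivity. Deleting a negative regulator is a common way, and it can work well for a normal protein. Yet a variant with fewer routes to activation may rely on that same regulator, so the supposedly easier test can hide its response or turn it around.

For you, the tempting step is to remove Cos2 and so block Ci processing, while the deletion takes away Fu sites. You might then see no increase and wrongly decide that Fu cannot activate the variant.

In melanogaster wing discs lacking Cos2, Fu strongly stimulates Ci with intact sites, but fails to stimulate variants missing a cluster and often cuts their activity by a third or more. This happens despite the sites they retain, and even to hyperactive deletions. The cause is unknown, so in simulans treat it as a suspicion to test.

Make both smo and smo cos2 clones, each with and without activated Fu, for both knock-ins. Divide clone intensity by anterior-posterior border intensity in wild-type simulans discs from the same experiment, and test the Fu effect two-sided. Wild-type Ci should rise without Cos2, confirming that the kinase works there. If the variant rises with Cos2 but falls without it, the reversal carries over. Base your answer on the clones that retain Cos2, and if those stay flat, compare the border with and without Fu kinase activity before calling the variant unresponsive.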